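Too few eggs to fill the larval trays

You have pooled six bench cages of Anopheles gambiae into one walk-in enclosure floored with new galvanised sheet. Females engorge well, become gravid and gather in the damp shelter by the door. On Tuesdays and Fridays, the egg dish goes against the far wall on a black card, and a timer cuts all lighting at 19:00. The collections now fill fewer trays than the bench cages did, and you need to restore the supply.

Bring the dish over to the shelter and keep it softly lit from dusk to morning, using a lamp on a socket that the timer does not control. The missing eggs may well be on the galvanised sheet. Gravid females often lay on shiny floors in unlit enclosures, perhaps taking them for water, and a black card may offer little contrast once the lights are out. The best intensity has not been established. Try the weakest beam that shows up the dish, then examine the sheet for eggs before adjusting it.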